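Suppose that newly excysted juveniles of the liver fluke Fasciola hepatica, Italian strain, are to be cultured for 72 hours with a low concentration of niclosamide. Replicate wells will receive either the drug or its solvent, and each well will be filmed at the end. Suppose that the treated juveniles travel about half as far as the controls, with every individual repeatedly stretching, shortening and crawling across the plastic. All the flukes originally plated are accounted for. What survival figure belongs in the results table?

Survival at 72 hours is 100%, and it can be read directly from the films.

Judging survival by movement goes wrong when flukes stop moving altogether. In cultured, newly excysted juveniles of the Italian strain, enough niclosamide abolishes movement, yet most still stain as alive after three days. Counting those motionless animals as dead greatly overestimates killing. A claim about their death needs a viability test, such as fluorescein diacetate for enzyme activity with propidium iodide for membrane damage, run beside solvent and killed controls.

In the present example, however, every juvenile is crawling. A fluke that clearly moves by itself is alive, however slowly it travels, so there is no motionless group for a stain to sort.

Calculate survival for each well as 100 × (moving flukes ÷ flukes plated). Calculate motility inhibition separately as 100 × (1 − treated movement ÷ solvent movement), using mean distance travelled as the measure. Enter 100% survival and about 50% motility inhibition at this concentration, with no further assay.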